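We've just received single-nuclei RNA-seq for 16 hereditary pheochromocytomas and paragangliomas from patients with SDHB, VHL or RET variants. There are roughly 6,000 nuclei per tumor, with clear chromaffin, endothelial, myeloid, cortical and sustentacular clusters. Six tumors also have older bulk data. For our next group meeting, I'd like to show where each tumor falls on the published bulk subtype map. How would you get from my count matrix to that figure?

First pull out the neoplastic chromaffin nuclei and sum only their raw counts for each tumor. Confirm their identity with markers and inferred copy-number changes, drop your other four clusters, and skip integration by patient.

Adding everything would not dependably reproduce the bulk tissue, because the mix of nuclei you captured can differ greatly from the mix of RNA in it. A cortex-rich sample, for instance, could land among cortex-contaminated references whatever its real subtype.

Next, quantile-normalize to the map's log-scale distribution. For each gene, average the difference between your tumors and the reference expectation for their genotypes, and subtract that offset. Center the map's variable genes as the reference did, project without refitting, and label each tumor from its neighbors.

Repeat this with all nuclei for a comparison panel, noting each tumor's neoplastic fraction. Prefer the neoplastic calls, but see which version sits closer to your six bulk profiles, because other labs have had uneven results. Agreement with the inherited variant is only partial support, since you used genotype in the correction.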